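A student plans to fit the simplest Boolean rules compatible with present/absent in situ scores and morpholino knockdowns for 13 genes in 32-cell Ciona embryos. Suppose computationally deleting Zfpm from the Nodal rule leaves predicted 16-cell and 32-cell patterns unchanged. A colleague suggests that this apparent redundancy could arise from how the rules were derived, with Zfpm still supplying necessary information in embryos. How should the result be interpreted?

I start with what the computation responds to: whether the remaining inputs still separate Nodal-positive from Nodal-negative cells at these two stages. If Zfpm alone distinguished any such cells, removing it would change the prediction.

Could the fitting have manufactured the redundancy? Choosing the simplest rule tends to discard unnecessary inputs, so Zfpm was presumably retained to explain knockdowns, which create combinations absent from normal embryos. An input can be needed to explain those while duplicating information during normal development. For the colleague to be right, another input would have to be wrongly scored or assigned in precisely the cells where it covers for Zfpm. That is possible, but nothing here suggests it. Binary scores could also hide effects on expression level, although that would not alter a conclusion about which cells express Nodal.

I would therefore read this as real redundancy of spatial and temporal information in normal 16-cell and 32-cell embryos. Zfpm can still regulate Nodal, and knocking it down can still have an effect, because removing a factor differs from removing the gene's dependence on it. The prediction is that a Nodal regulatory region rewired to be independent of Zfpm would retain the normal on/off pattern.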